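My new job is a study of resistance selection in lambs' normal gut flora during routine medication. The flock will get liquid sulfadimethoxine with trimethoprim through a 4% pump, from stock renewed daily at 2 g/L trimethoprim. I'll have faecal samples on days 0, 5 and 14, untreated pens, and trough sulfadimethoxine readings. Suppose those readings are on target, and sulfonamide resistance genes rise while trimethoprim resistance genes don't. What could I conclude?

I'd be comparing responses to two agents with evidence of exposure to only one. They start in the same bottle, but then sit concentrated in water and pass along pipes, where the less soluble part of any blend can get stranded. An agent that never arrives looks just like one that has no effect.

The tempting claim is that trimethoprim selects weakly at this dose. Yet in such a setup it can be down near 5% of target with sulfadimethoxine where it should be, probably owing to precipitation. Looking in the tank won't help, since the shortfall can precede any deposit. I could be calling a drug low-risk when the flora had hardly met it.

As planned, then, I could conclude nothing about selection by trimethoprim, and would have to list its dose as "not determined". It needs its own measurement in the water the lambs drink. I'll request both assays on stock and several troughs, before renewals and around 1, 4, 8 and 12 hours after, and meter intake so that I can set each gene's response against that drug's ingested dose.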